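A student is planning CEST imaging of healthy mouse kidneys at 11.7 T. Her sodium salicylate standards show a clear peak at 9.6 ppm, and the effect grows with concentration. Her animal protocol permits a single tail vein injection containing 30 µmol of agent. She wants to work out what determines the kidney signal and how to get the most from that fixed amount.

Saturated phenolic protons exchange into water and lower its signal from M0 to Mz. Define ST = 1 − Mz(+9.6 ppm)/M0. For small effects,

ΔST(t) = ST(t) − mean baseline ST ≈ kC(t),

where C is kidney salicylate concentration and k depends on exchange, saturation and T1.

For n injected moles, let d be the fraction present in kidney volume V, and f the fraction of that existing as salicylate. Then

ΔST(t) ≈ k × n × d(t) × f(t)/V.

Injecting salicylate maximizes f initially, but need not maximize d. Aspirin starts silent, with f = 0, yet esterases deacetylate it within minutes. Once f is comparable, and assuming equal k, the ratio of contrasts reduces to the ratio of deliveries, which can exceed one.

She should therefore compare fresh aspirin DL-lysine with sodium salicylate, each as 100 µL of 300 mM, after confirming tolerability. She should record baselines and follow ΔST for 60–70 minutes, covering both peaks at 30–40 minutes.

Aspirin may give roughly triple the contrast. Evidence is limited and the delivery explanation unproven, so T1 maps and a lysine-only control are useful checks.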